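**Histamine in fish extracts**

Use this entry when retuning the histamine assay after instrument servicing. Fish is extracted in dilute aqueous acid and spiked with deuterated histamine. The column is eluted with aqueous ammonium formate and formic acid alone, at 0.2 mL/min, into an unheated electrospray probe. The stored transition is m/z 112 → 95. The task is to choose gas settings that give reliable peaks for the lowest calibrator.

1. Read the eluent composition. With unheated probes and plentiful acetonitrile, higher gas or liquid flows can drive amines into a solvent adduct and deplete [M+H]⁺. This eluent is entirely aqueous, so that acetonitrile adduct is not a concern.
2. Retain 112 → 95, because protonated histamine is the appropriate precursor here.
3. Increase nebulizing and drying gas stepwise, choosing the best stable signal-to-noise ratio, since watery eluents need help dispersing and evaporating.
4. Save the settings, recalibrate against deuterated histamine and run a low spiked extract, because servicing can change the response.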